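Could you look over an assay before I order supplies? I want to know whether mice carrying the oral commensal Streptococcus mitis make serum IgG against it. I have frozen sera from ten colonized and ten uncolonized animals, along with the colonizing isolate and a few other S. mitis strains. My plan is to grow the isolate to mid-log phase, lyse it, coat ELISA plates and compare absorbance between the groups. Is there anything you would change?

I would add a small pilot with a second coating, made from biofilm. Sera from mice and adults carrying pneumococci generally react weakly with mid-log broth lysate and more strongly with the same amount of biofilm lysate, as long as the coating strain forms good biofilms. The likely reason is that colonizing bacteria live as biofilms and induce antibodies to proteins that are scarce in broth cultures. That finding belongs to pneumococcal carriage, so for S. mitis it is something to try and check.

1. Stain your strains for biofilm with crystal violet. If the colonizing isolate makes little, include one that makes plenty.
2. Borrow the pneumococcal conditions as a starting point. Dilute a culture 1:100 into Todd-Hewitt broth with yeast extract in a 100 mm polystyrene dish, and incubate for 24 hours at 37°C in 5% CO₂.
3. Wash the attached layer twice, collect it in 1 mL PBS and pellet it.
4. Harvest a separate broth culture of the same strain at an optical density of 0.3–0.5.
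5. Give both pellets the same detergent lysis and measure their protein. Coat separate wells at 2 µg/mL in PBS overnight at 4°C.
6. Titrate a few sera from each group on both coatings, alongside negative control serum. Include 1:1,000, the dilution that works for pneumococcal carriage sera.

Then ask whether biofilm lysate lifts the signal relative to the negative control, or alters the distance between your groups. Either outcome means that coating choice matters in your assay. Careful protein measurement cannot replace this check, because two lysates with the same total protein can hold quite different amounts of a given antigen.

Hold the full run until the pilot is read. If the coating matters, put all twenty sera on both lysates and report the two sets of values.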